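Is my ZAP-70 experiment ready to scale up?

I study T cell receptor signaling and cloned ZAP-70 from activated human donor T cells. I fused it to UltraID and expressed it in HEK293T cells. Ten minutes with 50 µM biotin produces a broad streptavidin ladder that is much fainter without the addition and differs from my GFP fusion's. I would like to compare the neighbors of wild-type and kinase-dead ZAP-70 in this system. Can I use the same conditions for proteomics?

Yes, go ahead with 50 µM for 10 minutes. That pulse can fall short when labeling takes place inside expanded primary human T cells, where 500 µM for hours is the sensible opening choice. Your gene came from such cells, but your reaction happens in HEK293T, and your blot already shows biotin-dependent, bait-specific labeling. An overnight incubation would blur the time window and could add background.

Grow replicate dishes of wild-type, kinase-dead and GFP fusion cells, and check that the three proteins are expressed at similar levels. Keep some dishes without added biotin as well. Pulse at 37°C, staggering the additions so that every dish gets the same time. Move the dishes onto ice and rinse several times with cold PBS, gently because these cells detach easily, so that free biotin does not block the streptavidin.

After capture and mass spectrometry, identify proteins enriched over the GFP fusion, then compare those between the two ZAP-70 variants. Give priority to differences that recur in an independent preparation.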